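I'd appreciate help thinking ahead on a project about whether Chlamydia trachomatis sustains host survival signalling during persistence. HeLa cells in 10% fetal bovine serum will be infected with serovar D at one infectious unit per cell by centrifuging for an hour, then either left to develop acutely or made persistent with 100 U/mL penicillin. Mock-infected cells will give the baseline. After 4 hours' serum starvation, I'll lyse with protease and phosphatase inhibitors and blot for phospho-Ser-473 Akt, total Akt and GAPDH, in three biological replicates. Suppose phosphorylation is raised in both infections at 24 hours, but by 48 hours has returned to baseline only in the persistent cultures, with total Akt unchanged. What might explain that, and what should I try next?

Since only the persistent cultures receive penicillin, a direct drug effect deserves a thought. It would have to abolish the Akt response at 48 hours while sparing it at 24. That is unlikely, because HeLa cells lack its target and are routinely grown at this concentration. A penicillin-treated mock lane would cheaply confirm that.

Dilution is more plausible. At one infectious unit per cell, roughly a third or more of cells escape infection and keep dividing, while only acute cultures can begin a second round near 48 hours. This could widen the difference, but a complete return to baseline would require infected cells to become a small minority, which inclusion counts would readily show.

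The likeliest explanation is that early Akt activation occurs in both infections, while late activation depends on something penicillin prevents, such as bacterial multiplication, late effectors or elementary body production and reinfection. Unchanged total Akt points to altered phosphorylation rather than protein loss. Next, sample between 24 and 48 hours, co-stain inclusions and phospho-Akt, and measure infectious progeny. Then wash out penicillin to see whether phosphorylation returns with development. Finally, try an apoptotic challenge with and without Akt inhibition, since persistent cells may stay protected through other pathways.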